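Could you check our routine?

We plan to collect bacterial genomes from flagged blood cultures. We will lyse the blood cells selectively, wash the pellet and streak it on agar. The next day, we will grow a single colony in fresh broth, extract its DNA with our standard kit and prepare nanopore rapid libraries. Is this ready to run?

Selective lysis ahead of sequencing caught my eye, since remnants of one treatment can disable the next reaction. When DNA comes directly from a host-depleted blood culture pellet, it can be impure and kill pores, probably through carryover, all for a gain of about 1.6-fold at best.

For that to happen, material from the bottle or the treatment must reach the library. Yours is left behind on the agar. The cells that you extract are descendants of one colony, grown in fresh medium that has met neither blood nor lysis reagent. This is ordinary isolate sequencing, so go ahead with your standard extraction and usual library preparation.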